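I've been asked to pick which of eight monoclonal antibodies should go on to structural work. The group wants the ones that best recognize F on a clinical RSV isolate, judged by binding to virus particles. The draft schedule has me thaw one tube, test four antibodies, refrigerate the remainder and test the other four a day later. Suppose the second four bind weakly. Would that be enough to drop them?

It wouldn't, because the two sets might not have seen the same antigen. When a cold-sensitive clinical isolate spends a day in suspension at 4 °C, more than half of its prefusion F signal disappears, along with essentially all infectivity. A good prefusion-specific antibody would then look poor. Normalizing to palivizumab wouldn't rescue my ranking, since it binds both conformations and total F doesn't change.

I don't know whether our isolate is sensitive. If it is and a day's wait were forced on me, I'd hold it at 20 °C. That keeps most of the infectivity but only part of the prefusion signal, and the prefusion signal is what this ranking depends on. Removing the wait matters most, and it only costs another tube.

To record what each set sees, I'll dot blot the virus with prefusion-specific AM22 and with palivizumab, then calculate AM22/(AM22 + palivizumab) relative to untreated virus. I'll request two matching frozen aliquots, thaw one immediately before each session, and rank all eight antibodies on freshly thawed virus.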